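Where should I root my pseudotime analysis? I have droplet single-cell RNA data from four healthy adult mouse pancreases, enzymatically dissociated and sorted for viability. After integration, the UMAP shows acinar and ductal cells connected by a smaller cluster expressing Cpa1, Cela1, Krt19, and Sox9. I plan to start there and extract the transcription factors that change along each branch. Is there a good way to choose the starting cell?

Rooting there now could give you two convincing branches from a progenitor that does not exist. Acinar and ductal neighbors can stay attached through digestion and sorting, and each pair gets one barcode. Your branch genes would then just track how much RNA each partner contributed. Estimated doublet rates in such tissue can reach roughly 30%, so the loading-based rate, which counts only chance encounters, cannot clear this cluster.

Settle its identity first.

1. Cluster each mouse separately, before integration. Score cell cycle and keep proliferating clusters with distinctive genes such as Mki67.
2. See whether the bridge has more UMIs and detected genes than both parents.
3. Search for markers separating it from both parents. Doublets should lack them.
4. Run DoubletFinder with a 20% expected rate, pN = 0.25, and pK swept per sample. See whether calls pile up in the bridge.
5. Build a synthetic doublet as (mean normalized acinar profile + mean normalized ductal profile) / 2. Look for a correlation of at least 0.99 with the bridge's mean, and check that each parent alone fits worse.
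6. If steps 2 through 5 all point to doublets, remove the cluster and report it as putative doublets. Keep it if it has singlet-level counts or its own markers.
7. Calculate the implied overall rate as fAB / (2 × fA × fB), using the barcode fractions of the bridge and its parents. This overshoots with preferential pairing or a large bridge. An extreme value calls for checking digestion, ambient RNA, and whether real cells are mixed in.
8. Merge the cleaned samples and repeat at 10% to catch rarer doublet clusters.

These are working thresholds, and computation cannot exclude rare true intermediates. If the bridge survives, ask whether it recurs across dissociation protocols and agrees with lineage tracing, then confirm co-expression in situ before treating it as a root. If it disappears, these data may contain no acinar-to-ductal trajectory to fit.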